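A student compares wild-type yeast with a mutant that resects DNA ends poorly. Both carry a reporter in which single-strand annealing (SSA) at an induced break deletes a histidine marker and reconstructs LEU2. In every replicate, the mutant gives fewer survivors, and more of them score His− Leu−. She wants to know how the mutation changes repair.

**1. Do these counts establish a shift to end joining?**

No. Replicas measure growth, and a colony with correctly reconstructed LEU2 may fail to grow on them. Replication repeats that error. The evidence for it is narrow and its cause unknown, so she must test her own strains.

**2. How should she classify the double negatives?**

She should retrieve at least 10–20 per strain from nonselective plates and sequence their junctions beside parental and Leu+ controls. Only an observed junction earns an assignment. If f is the fraction tested that have intact LEU2 and lack the intervening DNA, SSA equals (His− Leu+ + f × His− Leu−) / all colonies. She should correct for uninduced background and give f a binomial interval.

**3. What would show that SSA is delayed?**

She needs a qPCR time course of the reconstructed junction, scaled to each strain's late value. She also needs qPCR across the break against an uncut locus. Product that lags more than slower cutting can explain supports delayed SSA.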